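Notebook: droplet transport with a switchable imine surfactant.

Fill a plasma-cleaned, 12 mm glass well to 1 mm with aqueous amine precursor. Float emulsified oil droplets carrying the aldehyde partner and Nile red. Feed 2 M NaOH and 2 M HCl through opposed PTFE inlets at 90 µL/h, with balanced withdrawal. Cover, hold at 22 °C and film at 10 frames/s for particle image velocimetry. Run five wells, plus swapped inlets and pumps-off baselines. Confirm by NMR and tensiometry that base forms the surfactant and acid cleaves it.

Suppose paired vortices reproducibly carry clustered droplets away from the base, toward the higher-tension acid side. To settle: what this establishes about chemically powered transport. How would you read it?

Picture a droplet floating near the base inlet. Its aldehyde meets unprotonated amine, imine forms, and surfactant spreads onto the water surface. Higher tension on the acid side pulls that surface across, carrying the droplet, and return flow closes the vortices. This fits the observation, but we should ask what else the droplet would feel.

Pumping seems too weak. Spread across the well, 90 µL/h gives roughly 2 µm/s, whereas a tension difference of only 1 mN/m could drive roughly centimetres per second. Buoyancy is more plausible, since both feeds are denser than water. How fast could that be? The base is about 1.08 g/mL and the acid 1.03, which in a layer 1 mm deep and 12 mm wide could drive nearly 1 mm/s before dilution. A single overturning cell would carry the surface toward the base, but two sinking feeds in a round well with an outlet need not behave so simply, so direction cannot exclude it. Feed-driven flow would also follow swapped inlets and fade with the pumps off. NMR and tensiometry show only that the imine switches.

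I would read this as transport sustained by the feeds, with Marangoni driving unproven. Before crediting the surfactant, I would omit each precursor in turn while keeping both 2 M feeds, scoring circulation speed and clustering separately. Vortices that survive both omissions do not need the imine, even if the clustering does.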